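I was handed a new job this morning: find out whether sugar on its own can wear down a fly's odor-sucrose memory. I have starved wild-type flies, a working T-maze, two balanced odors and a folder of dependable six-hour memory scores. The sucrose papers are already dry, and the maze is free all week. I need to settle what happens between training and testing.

My biggest decision is where the flies get that sugar. Reloading the maze tubes would be easy, but sucrose there leaves the memory standing, and I could miss the entire effect. I need vials like the ones they starve in. I must also add no odor, because a novel one protects the memory even there. Vials work for vial-trained flies too, so I can't assume that any change of scenery will do.

1. I'll house flies before and after training in 25 ml vials with 3 ml of 1% agar and a filter-paper strip, at about 23°C and 60% humidity.
2. I'll line matching vials with dried-sucrose paper or plain paper. I need the training sugar, as arabinose and ordinary food won't substitute.
3. Three hours after training, I'll tip the groups in for five minutes, handling them in parallel and alternating their order between runs. Two to ten minutes should be fine.
4. I'll move them back to sugar-free agar and test at six hours, or 27 for a next-day group.
5. I'll calculate (flies at the rewarded odor − flies at the other)/total. Two reciprocally trained sets average into one replicate, and I want at least ten per condition. Handled controls must still remember.
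6. To check satiety, I'll give one extra group ordinary food for five minutes and another sucrose three hours before training. Neither should score lower.

If the sugar does nothing, I'll inspect the containers and look for stray odors before calling the memory resistant. If scores fall, I'll write "reduced expression," since a learned trace can remain in mushroom body output neurons.

All this comes from one laboratory, covers sucrose only and reaches about a day. What matters about the vial is unknown, so I'll test any replacement container beside it. Artificially activating reward dopamine neurons wouldn't need this setting, but I'm using real sugar.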